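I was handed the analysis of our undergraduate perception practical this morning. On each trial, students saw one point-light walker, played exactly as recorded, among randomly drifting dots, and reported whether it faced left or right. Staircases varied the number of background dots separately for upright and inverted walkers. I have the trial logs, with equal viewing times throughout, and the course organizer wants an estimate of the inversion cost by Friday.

Could the way the stimuli were made be hiding an inversion cost? That happens when people distinguish an intact figure from a temporally scrambled one whose limbs were shifted as units. Both figures probably still look human, and thresholds barely change with orientation. For such a task I would want the joints within each limb put out of step.

Here, though, every walker plays as recorded, and the choice is left or right. There is no scrambled alternative, and difficulty comes from the background dots. I have no offsets to reconsider, so the standard analysis is appropriate.

I will check that the staircases settled, then fit accuracy against the number of noise dots for each student and orientation. From each fit I will take the noise level giving 75 percent correct. Tolerating more noise means better performance, so I will divide upright tolerance by inverted tolerance, making values above one indicate a cost. The organizer will get the geometric mean of those ratios, its confidence interval, and a plot of each student's paired thresholds.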